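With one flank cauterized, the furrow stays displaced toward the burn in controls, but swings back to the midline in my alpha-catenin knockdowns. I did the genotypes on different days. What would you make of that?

My first suspicion is that the tether gives way in the knockdowns, since an initial displacement followed by a return suggests that it held and then failed under load. That could be biology, with weakened junctions tearing beside the burn, or simply poorer cauterization that day. Focusing just 2 to 5 microns below the tissue surface can give a weak weld that holds and then releases, even with normal junctions. With genotype and day confounded, you can't yet credit alpha-catenin.

Your existing movies may tell you. Track the burned cells and their neighbors relative to the mark on the vitelline membrane as the furrow swings back. If the burned cells leave the mark, the weld slipped, so check focus and then dose. If they stay while a gap opens beside them, the junctions failed, as you might expect with less alpha-catenin. If everything stays attached and the intervening cells gradually stretch, you have a case for altered tissue mechanics. Check constriction too, since the knockdown can weaken the furrow's own pull.

Then repeat with both genotypes on the same slide, blinded and in mixed order, aiming for about ten each over three days. Focus every burn where the cells meet the vitelline membrane. Match stage and distance from the midline, and report anchor failures by genotype, comparing furrow position where the anchors held. If the knockdowns always tear, try a milder knockdown, or measure recoil after laser cuts in unanchored embryos.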